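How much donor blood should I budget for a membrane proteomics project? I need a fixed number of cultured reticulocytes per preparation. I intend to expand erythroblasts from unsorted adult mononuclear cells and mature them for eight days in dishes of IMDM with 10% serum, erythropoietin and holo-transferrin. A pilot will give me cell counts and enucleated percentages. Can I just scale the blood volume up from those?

Those pilot numbers come from the cells and their basal medium together. Even with 10% serum, IMDM gives about a quarter enucleation on day 8, while human plasma-like medium (HPLM) gives over half, and more cells. Scaling from IMDM could therefore double your blood request, or more.

Split the pilot between both bases, matching supplements, density and feeding. For each, calculate cell count times enucleated fraction per milliliter of starting blood, then divide your target by that yield. Once other donors confirm the gain, budget for HPLM.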